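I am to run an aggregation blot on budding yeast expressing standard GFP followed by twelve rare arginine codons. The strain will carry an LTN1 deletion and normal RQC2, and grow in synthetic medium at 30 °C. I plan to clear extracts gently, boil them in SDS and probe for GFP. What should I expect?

This design disables one process to expose another, so I should ask what else gets disabled. An edit can spoil several properties that depend on the same residues. GFP with this stall is a familiar example: when its lysines are removed to evade Ltn1, it accumulates poorly, possibly through misfolding, and plain extracts show no aggregates despite CAT tailing.

But that problem requires the carrier to have been altered. Mine keeps all its lysines, because ubiquitylation is prevented by deleting the ligase. There are no substitutions to compromise it, and ordinary reporters suffice in this background.

I expect Rqc2 to add tails, giving a smear just above the monomer and much slower SDS-resistant material. I'll keep the GFP reporter, clear at about 1,000 g for five minutes and blot the whole gel as usual.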